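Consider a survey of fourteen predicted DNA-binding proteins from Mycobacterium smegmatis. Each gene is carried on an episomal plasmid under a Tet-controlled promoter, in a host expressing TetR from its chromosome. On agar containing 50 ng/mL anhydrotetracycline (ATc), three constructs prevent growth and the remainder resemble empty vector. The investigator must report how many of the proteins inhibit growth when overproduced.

Reporting three could undercount them. Residual repression can hold a protein below its inhibitory threshold, even with more ATc or less TetR. Therefore, transform every plasmid into cells lacking TetR, and divide its colonies per microgram by those of empty vector. Ratios reproducibly below about 0.01 indicate inhibition, provided the same DNA transforms uninduced TetR cells normally. A tenfold drop alone is unconvincing, and the cutoff is provisional, so check it against replicate scatter. Count genes positive in either test. A negative call requires normal transformation and growth without TetR as well as normal growth on induction.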